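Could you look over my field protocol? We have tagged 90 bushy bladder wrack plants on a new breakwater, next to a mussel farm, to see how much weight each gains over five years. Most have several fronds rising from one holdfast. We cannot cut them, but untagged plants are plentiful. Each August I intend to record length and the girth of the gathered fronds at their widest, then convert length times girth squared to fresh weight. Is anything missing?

Move the tape down before your first survey. Beside that farm, young mussels may settle among the fronds and tie them together with byssus threads. Your widest girth would then include shells, and untangling the fronds would tear off the growth you want to record.

1. Record length, L, from holdfast to longest tip.
2. Take girth, c, around all fronds 2–3 cm above the holdfast, with constant tape height and tension. Note any mussels and leave them attached.
3. Measure about 200 untagged plants identically, then cut, clean and weigh them for mass, B.
4. Fit ln(B) = a + b ln(L × c), and compare it with L × c² and length alone.
5. Predict mass as exp(fitted value + s²/2), where s² is the residual variance.

Expect a looser calibration than the widest girth would give. That is the price of a measurement you can repeat every August, so put more trust in totals than in small individual gains.

This advice rests on limited, unquantified field experience with knotted wrack. Check that basal girth predicts mass usefully in your species, and remeasure some plants to test repeatability.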